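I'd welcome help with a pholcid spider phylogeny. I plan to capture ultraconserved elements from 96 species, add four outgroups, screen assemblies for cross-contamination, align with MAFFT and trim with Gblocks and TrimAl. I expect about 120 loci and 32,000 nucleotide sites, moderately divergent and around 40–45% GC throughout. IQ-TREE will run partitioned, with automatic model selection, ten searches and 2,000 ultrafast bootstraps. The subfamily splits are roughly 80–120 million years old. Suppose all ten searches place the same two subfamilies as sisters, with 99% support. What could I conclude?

I first want to separate what the two results tell me. Agreement among ten searches suggests that the search is reliably finding the same best arrangement, while 99% ultrafast bootstrap support says that it is stable to resampling sites. Neither tests the model, so I need to ask whether something could consistently favour a wrong pairing.

Could the two subfamilies be drawn together by similar base composition or long branches? That would require marked compositional differences or heavy saturation with unequal rates. Here GC stays around 40–45%, divergence is moderate, and 96 species should break up many long branches. Trimmed ultraconserved loci are well suited to splits of 80–120 million years, and partitioned models accommodate much of their rate variation. I see little reason to expect this artefact.

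Could concatenation be hiding conflict among loci? Incomplete lineage sorting would be most likely to mislead if successive splits were very close together relative to ancestral population sizes. With generations of roughly a year and effective populations of roughly a hundred thousand to a million, that means intervals of a few million years or less. This is possible, but nothing given points to it, and ordinary discordance tends to weaken support more often than it strongly favours a wrong pair. My loci average only about 270 sites, so many individual gene trees will disagree through noise alone. Concordance factors and a coalescent analysis would be useful descriptions, read with that limitation in mind.

I would conclude that the two subfamilies are strongly supported as sister groups among the sampled taxa, and that this is probably the true relationship. I would report it as a concatenated maximum-likelihood result with 99% ultrafast bootstrap support, above the usual 95% threshold, without treating that figure as a literal probability of being correct.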